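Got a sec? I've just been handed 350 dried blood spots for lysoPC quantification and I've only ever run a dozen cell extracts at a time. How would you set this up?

I'd use a methanol extraction in 96-well plates, spread over five plates of 70 samples, and rehearse one plate with spare spots first. Check which species are wanted, because C26:0 needs much more sensitivity than 16:0 or 18:1.

1. Store the cards sealed with desiccant at -20 °C or colder, and warm them before opening. Record their age and storage history, since PC breakdown can raise lysoPC.

2. Randomise the samples, balancing study groups across plates. Give each plate seven calibrators, two blank paper punches, duplicate low and high QCs, and eight evenly spaced QC spots from one blood pool. Make all the QC cards together.

3. Take one 3.2 mm punch, roughly 3 µL of blood, from a consistent position. Reject layered or incompletely soaked spots, and punch clean card between samples. Static makes punches jump, so check every well.

4. Add 150 µL of methanol containing deuterated lysoPC, starting near 1 µM for abundant species or 10 nM of d4-C26:0 for that assay. Make enough for the whole study plus repeats.

5. Seal, shake for 30 to 45 minutes, centrifuge, and transfer 100 µL to a fresh polypropylene plate. Seal with solvent-resistant foil and hold at about 8 °C.

6. Use your existing LC method if it separates lysoPCs from PCs and sphingomyelins, monitoring the m/z 184 and 104 fragments. Integrate the two positional isomers consistently, and include a strong wash.

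7. Run one plate a day after five to ten conditioning injections. Quantify it against its own curve, since area ratios can drift over days even with a deuterated standard. Review it before extracting the next, looking for clean blanks, steady internal standard areas and QC CVs below 15%.

For absolute concentrations, use spiked blood spotted onto the same paper as calibrators, allowing for its endogenous lysoPC and remembering that haematocrit affects punch volume. For group comparisons, internal standard ratios are often enough, provided the pooled QC ratios show no trend or steps across plates. If you lack plate equipment, tubes in batches of 24 to 36 work well, with QCs in each.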